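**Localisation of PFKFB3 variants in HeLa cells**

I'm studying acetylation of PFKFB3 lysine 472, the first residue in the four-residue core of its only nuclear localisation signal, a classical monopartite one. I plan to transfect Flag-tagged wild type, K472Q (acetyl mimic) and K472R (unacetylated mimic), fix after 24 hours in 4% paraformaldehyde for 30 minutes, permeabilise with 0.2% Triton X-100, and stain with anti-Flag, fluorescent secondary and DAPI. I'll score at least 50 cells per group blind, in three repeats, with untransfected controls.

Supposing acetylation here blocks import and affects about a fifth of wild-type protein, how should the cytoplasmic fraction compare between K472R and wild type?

Your comparison depends on whether arginine can do the job of unacetylated lysine at this particular position. If it could, K472R would escape acetylation and return the affected fifth of the protein to the nucleus, giving a modest fall in cytoplasmic signal.

However, the core of a classical monopartite signal follows the pattern K-(K/R)-X-(K/R), and its first residue occupies the P2 pocket in the major binding site of importin alpha. That pocket is strongly selective for lysine, whose terminal amino group makes closely fitted contacts, including a salt bridge to a conserved aspartate. Arginine keeps the charge, but its larger guanidinium group fits poorly, and this substitution usually weakens binding and import severely. K472R is therefore likely to damage the signal in its own right, and there is no second signal to compensate.

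The two effects are very unequal. Preventing acetylation can rescue at most about a fifth of the molecules, whereas the substitution affects all of them. As a rough estimate, losing just over 20% of import efficiency would cancel the benefit, and the loss at P2 should be much greater. PFKFB3 is a dimer of roughly 120 kDa, so passive entry will do little to help. Pairing with endogenous protein might carry some mutant into the nucleus, but probably only a small share when it is overexpressed.

I would expect K472R to have a clearly higher cytoplasmic fraction than wild type, probably resembling K472Q, while wild type stays mainly nuclear. That would show that import needs lysine 472, but would neither refute nor establish regulation by acetylation. To test that, compare K472 acetylation of wild-type protein in nuclear and cytoplasmic fractions using a site-specific antibody or mass spectrometry, and measure importin alpha binding to unmodified, acetylated, K472R and K472Q peptides.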